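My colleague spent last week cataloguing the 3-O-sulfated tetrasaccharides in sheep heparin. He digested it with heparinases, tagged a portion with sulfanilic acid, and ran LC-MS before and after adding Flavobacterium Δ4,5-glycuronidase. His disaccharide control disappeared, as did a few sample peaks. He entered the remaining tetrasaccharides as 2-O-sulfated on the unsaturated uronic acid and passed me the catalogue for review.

The entries for the surviving peaks should read "unassigned" for now. Although 2-O-sulfate blocks glycuronidase, tetrasaccharides of this class frequently survive without it. His control shows that the enzyme was active, but says nothing about whether it accepts these substrates. The peaks that were cleaved can keep their free 2-OH annotation.

He should take a fresh 100 µL of tagged digest, dilute it three- to fivefold with 5 mM sodium phosphate at pH 7.0, and add only Δ4,5 2-O-sulfatase, using 20 milliunits for 24 hours at room temperature. He also needs an untreated aliquot and preferably a known 2-O-sulfated tetrasaccharide. A positive peak loses area to a product that elutes elsewhere and weighs 79.96 Da less. That product may already be in his catalogue, so he should match losses to gains.

His untagged material provides the cross-check. Against references of both types run identically, terminal 2-O-sulfation places the maximum near 232 nm about 2 nm lower. Conflicting results stay tentative.

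The evidence for unexpected resistance comes mainly from bovine heparin. Comparing his two enzyme treatments will show how much it matters in sheep.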